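A perfectly susceptible target will seem resistant if your reagent never arrives. Consider the mapping of chromosome contacts in fixed tissue, which requires an enzyme to cut the DNA. In thick slices, the enzyme MboI cuts poorly, although a smaller enzyme, micrococcal nuclease, does well. Possibly the larger one moves less easily through the crosslinked material. Notice the general point: one reagent's success tells you little about another's access.

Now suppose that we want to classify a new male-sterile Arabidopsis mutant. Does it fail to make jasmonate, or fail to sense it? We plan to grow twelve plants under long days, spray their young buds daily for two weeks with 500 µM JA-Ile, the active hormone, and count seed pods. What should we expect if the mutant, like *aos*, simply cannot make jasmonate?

Once more a molecule must cross tissue before it can act, and a failed crossing will resemble a failed response. The closed bud is our thick slice, the anthers are the DNA, and polar JA-Ile is MboI. Volatile methyl jasmonate corresponds to the enzyme that works. Poor entry is only the probable explanation, and size needn't be the reason, but the danger is clear: we could call a synthesis mutant insensitive.

So expect almost no pods. This much you have to be told: in jasmonate-deficient plants, sprayed JA-Ile essentially fails, free jasmonic acid works poorly, and methyl jasmonate works reliably. To classify the mutant, spray 440 µM methyl jasmonate in 0.1% Tween-20 daily for two weeks, with *aos* alongside and vehicle controls housed apart. And whatever you detect in whole-flower extracts, interpret no conjugate's failure unless JA-Ile, given identically, rescues *aos*.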